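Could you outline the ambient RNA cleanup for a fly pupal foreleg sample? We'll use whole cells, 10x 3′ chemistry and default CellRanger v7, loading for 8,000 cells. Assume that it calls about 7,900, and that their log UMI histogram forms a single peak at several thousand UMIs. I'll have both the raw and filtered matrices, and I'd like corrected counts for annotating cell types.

Use the default calls and run SoupX in the ordinary way. Cell calling causes trouble in pupal leg libraries when CellRanger accepts a surplus of low-UMI barcodes, which form a second peak and can drive the contamination estimate upward. Your count matches the loading and your histogram has one well-covered population, so there is no such surplus to remove.

1. Load the CellRanger output with `load10X`. SoupX will use nearly empty droplets in the raw matrix to describe the ambient RNA, and will take the filtered matrix as the cells.
2. Use the clusters imported from CellRanger, or supply your own with `setClusters`.
3. Estimate the contamination fraction with `autoEstCont`.
4. Produce the corrected matrix with `adjustCounts`, setting `roundToInt = TRUE` if later tools need whole numbers.
5. Apply your normal quality filters. For pupal legs, it is workable to exclude cells with fewer than 450 genes or more than 10% mitochondrial reads.

Then normalize the corrected counts, cluster them and annotate your cell types.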